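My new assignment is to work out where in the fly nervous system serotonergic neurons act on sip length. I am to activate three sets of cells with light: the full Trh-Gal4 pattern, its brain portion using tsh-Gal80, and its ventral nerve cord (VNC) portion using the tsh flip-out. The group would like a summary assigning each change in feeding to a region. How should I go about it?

The flip-out is the part that needs thought. It removes most brain expression, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons stay labeled. My lines therefore don't divide neatly at the neck, and heading a column "VNC" would claim more than the genetics delivers.

I know what activation does in males starved for roughly a day and eating 5 mM sucrose. The full driver and the brain portion shorten sips, and the flip-out lengthens them. I'll use those conditions, since the flip-out does very little in fed flies.

Doesn't the opposite direction settle it? No, because a handful of brain neurons could work against the rest. The SEL cells sit roughly where sugar-responsive neurons do, so perhaps they promote feeding. Or perhaps the cord cells slow the fly down and it lingers. Both are guesses at this stage.

First, then, I'll dissect several flies of the exact behavioral genotype and look at the tagged effector in brain and VNC. I'll image the full driver and no-effector siblings at the same settings, to see what real brain label and background look like. I could only call a line VNC-restricted, within detection limits, if its brain had no labeled cell bodies while the positive control had clear ones. Here I expect SEL and PLP, and seeing them won't tell me what they do.

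Since the group wants a location, I'll next try to shut off that remaining brain expression, checking that it has vanished and that the cord pattern is intact. I'll test those flies starved beside the original flip-out, with unlit controls for both. If the lengthening survives in full, I'll follow up the VNC. If it weakens or goes while the original still works, I'll follow up SEL and PLP too.

For now, the column gets the heading "VNC + SEL + PLP."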